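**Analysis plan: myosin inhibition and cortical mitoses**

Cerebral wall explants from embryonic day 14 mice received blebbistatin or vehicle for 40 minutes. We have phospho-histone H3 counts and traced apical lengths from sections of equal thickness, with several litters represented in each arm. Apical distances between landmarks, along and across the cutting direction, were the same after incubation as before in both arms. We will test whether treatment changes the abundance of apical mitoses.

We will compare mitoses per 100 μm directly. That measure misleads when a drug spreads the apical surface, as brief nocodazole exposure can, diluting the same cells over more length. Here the landmark distances held steady in both directions, so no rescaling is needed. Tissue responses vary between laboratories, making these measurements the relevant check.

For each explant, we will calculate 100 × total count / total traced length in μm. We will then report the treatment difference and its confidence interval, using explants as replicates and litter as a blocking factor.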